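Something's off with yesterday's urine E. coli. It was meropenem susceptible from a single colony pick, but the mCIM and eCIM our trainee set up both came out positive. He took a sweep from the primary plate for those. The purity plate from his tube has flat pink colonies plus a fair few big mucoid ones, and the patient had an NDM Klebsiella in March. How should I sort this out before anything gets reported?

The sweep was mixed, and the mucoid colonies may well be the patient's NDM Klebsiella, so those positives can't be assigned to the E. coli.

1. Hold the susceptibility report, but alert the clinician and infection control today, since treatment and precautions may change.
2. Subculture and identify both colony types. Check the primary plate for mucoid colonies, and replate the urine on carbapenemase screening agar to exclude bench contamination.
3. Run a carbapenemase lateral flow or PCR on each type, today if colonies are well separated.
4. Repeat susceptibilities, mCIM and eCIM from each pure culture, including the E. coli, since NDM plasmids can transfer.
5. Report each confirmed organism separately with its count, flagging NDM even if scanty.

Show the trainee his purity plate, as it demonstrates nicely why these tests need pure growth.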